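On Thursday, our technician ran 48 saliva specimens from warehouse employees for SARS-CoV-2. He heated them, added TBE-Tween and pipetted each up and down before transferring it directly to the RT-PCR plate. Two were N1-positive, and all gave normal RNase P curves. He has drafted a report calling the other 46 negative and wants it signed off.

The negatives need another look. Pipette-mixing unextracted saliva resuspends particles that can raise Ct and conceal infections. He should leave the heated, buffered tubes upright for at least five minutes, then retest using only the supernatant, without remixing. Because findings differ between laboratories, he should also compare mixed and settled portions of spiked negative salivas.

Settling will not rescue everything, and RNase P can amplify normally when the viral signal is lost. Anyone suspected of infection despite a negative needs a swab or a test on extracted RNA.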